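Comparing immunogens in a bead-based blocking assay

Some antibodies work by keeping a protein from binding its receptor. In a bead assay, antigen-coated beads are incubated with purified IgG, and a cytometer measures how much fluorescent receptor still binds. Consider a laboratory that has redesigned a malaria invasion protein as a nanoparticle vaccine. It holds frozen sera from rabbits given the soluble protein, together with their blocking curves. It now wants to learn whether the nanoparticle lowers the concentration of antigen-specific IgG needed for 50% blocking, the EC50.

The experiment needs new rabbits for both vaccines. Reading frozen sera beside nanoparticle sera would control for bead lots and cytometer settings, but each vaccine would still belong to a different cohort. Identically immunized cohorts can differ two- to threefold in potency per microgram of specific IgG, enough to invent an improvement or conceal one. That figure rests on limited growth inhibition data, and neither its size nor its direction can be assumed for beads.

Begin by randomizing a single batch of rabbits to nanoparticle, soluble protein and negative control. Immunize them at the same facility over the same period, repeat the original soluble-protein regimen, and bleed all groups equally long after their last dose.

Choose the group size n so that t × s × √(2/n), the confidence half-width of the log ratio, is well below the log of an equivalence margin fixed in advance. Here s is the between-animal standard deviation of log EC50, and t is Student's critical value.

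Measure specific IgG in all samples together by ELISA on the same tag-free antigen, converting units to mass by regression against affinity-purified specific IgG. Titrate each rabbit's purified IgG with the groups balanced across plates. Include the frozen samples individually as a bridging group, never merged with the new soluble-protein group.

For each well, specific IgG equals total IgG multiplied by the animal's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate each animal's EC50, reporting a lower bound if blocking never approaches 50%.

The answer is the geometric mean EC50 ratio of the concurrent vaccine groups, with its confidence interval. A nonsignificant result alone does not demonstrate equivalence.

Finally, examine the bridging group. A change from its historical values points to drift or storage damage. If it is unchanged yet differs from the new soluble-protein group, suspect the cohort or vaccine lot. Without concurrent groups, the vaccine comparison remains exploratory.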